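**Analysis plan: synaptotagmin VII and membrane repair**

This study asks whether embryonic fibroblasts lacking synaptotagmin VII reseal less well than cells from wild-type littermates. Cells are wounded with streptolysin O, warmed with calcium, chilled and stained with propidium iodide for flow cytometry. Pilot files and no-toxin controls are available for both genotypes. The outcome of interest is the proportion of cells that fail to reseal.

The primary comparison will use one minute of repair across 50–300 ng/ml toxin, because one mild dose at five minutes can conceal defects. A valley gate would count slightly leaky cells as repaired, so we will fix the gate at the 99th percentile of each genotype's live no-toxin peak.

We will report 100 × (P − P₀)/(100 − P₀), using the percentages above the gate with toxin (P) and without (P₀), together with dim-peak shifts and intermediate populations. Because experience with this approach is mixed across laboratories, the analyst should check conclusions against images of attached cells.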